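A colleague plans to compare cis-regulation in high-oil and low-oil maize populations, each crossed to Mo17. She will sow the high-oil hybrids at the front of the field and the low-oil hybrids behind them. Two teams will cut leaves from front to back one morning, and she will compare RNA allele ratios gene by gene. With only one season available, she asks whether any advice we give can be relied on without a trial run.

The layout needs changing, because it ties population to both place and cutting time. Hundreds of genes in field-grown hybrid maize leaves vary in allelic ratio with collection order. They are a small fraction of all genes but can outnumber those that differ between populations. Neither reference-bias filtering nor later adjustment would reliably rescue her comparison.

She should sow high-oil and low-oil hybrids as neighbours within randomised blocks, cut in field order, and log order, time, team and position. This needs no trial. It balances time and place by construction, so it doesn't depend on the open question of which causes the shifts.

For analysis, a workable model regresses log2(population allele/Mo17 allele) on population, block, team and a cubic of order per team, weighted for read-count precision. She can adopt it now, but must plot population against order and position afterwards to confirm the overlap it needs.

Nobody can promise how many false differences this will prevent, or how many of her genes will track order. She should report the latter count with her adjusted population results. She should proceed this season with the paired layout and no pilot.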